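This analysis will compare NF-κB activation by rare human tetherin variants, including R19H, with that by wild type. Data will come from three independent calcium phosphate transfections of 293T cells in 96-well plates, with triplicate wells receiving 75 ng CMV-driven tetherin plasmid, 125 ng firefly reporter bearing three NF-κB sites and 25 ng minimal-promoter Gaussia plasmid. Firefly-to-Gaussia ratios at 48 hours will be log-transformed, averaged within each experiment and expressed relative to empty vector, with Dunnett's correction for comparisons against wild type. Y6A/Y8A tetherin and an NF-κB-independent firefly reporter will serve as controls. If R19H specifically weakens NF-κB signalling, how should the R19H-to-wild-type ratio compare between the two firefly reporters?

I start with what each reporter sees. The NF-κB reporter responds to tetherin signalling plus any general effect on transfection, expression or cell health, whereas the independent reporter responds only to those general effects. A specific defect should therefore separate them.

I wonder whether 75 ng of CMV-driven plasmid could distort the comparison, since 293T cells express strongly and tetherin overexpression itself drives signalling. To mislead me, though, the dose would have to provoke a largely nonspecific response or saturate the pathway. Both constructs are used at the same dose, and saturation would tend to hide a defect rather than create one. Y6A/Y8A also tests for a nonspecific response: if it stays near empty vector while wild type activates well, the signal depends on the known signalling motif and is unlikely to be simple membrane protein overload. I would not change the design for this, although comparable R19H expression is worth confirming before attributing a defect to signalling per molecule.

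I also consider that Gaussia is secreted, so a membrane protein might shift the denominator by affecting secretion. A single substitution would have to change that substantially relative to wild type, which seems unlikely. It would also shift both normalized reporters alike, and so cancel when I compare them.

I therefore expect the R19H-to-wild-type ratio to be clearly below one with the NF-κB reporter and close to one with the independent reporter. Dividing the first ratio by the second should give a value below one, or a negative difference on the log scale, calculated within each experiment. A severe defect would put R19H near Y6A/Y8A, with a ratio approaching the reciprocal of wild type's fold activation over empty vector. A similar fall in both reporters would instead indicate a general expression or normalization effect.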